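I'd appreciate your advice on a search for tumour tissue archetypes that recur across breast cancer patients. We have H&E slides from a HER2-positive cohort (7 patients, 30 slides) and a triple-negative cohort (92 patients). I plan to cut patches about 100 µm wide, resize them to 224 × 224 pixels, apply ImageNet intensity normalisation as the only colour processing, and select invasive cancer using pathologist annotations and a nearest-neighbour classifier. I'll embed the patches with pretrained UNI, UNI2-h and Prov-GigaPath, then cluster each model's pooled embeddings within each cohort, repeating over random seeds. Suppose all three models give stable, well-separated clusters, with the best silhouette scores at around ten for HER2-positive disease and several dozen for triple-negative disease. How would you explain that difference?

My first explanation would be that you are largely clustering patients. Seven patients give about ten clusters and 92 give several dozen, so the count follows cohort size and cannot show that triple-negative disease has more archetypes.

Could patient identity really dominate? These models encode staining, section thickness, scanner characteristics and each tumour's particular appearance. ImageNet normalisation applies the same fixed rescaling everywhere, so slide differences survive. Keeping only invasive cancer also removes the large tissue contrasts that patients share. What remains should readily form tight patient or slide groups with good silhouettes. Agreement across seeds and models doesn't reassure me, because all see the same signatures.

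I'd tabulate clusters against patient and slide, expecting many to be dominated by one or a few patients. I'd also subsample the triple-negative cohort to seven patients and see whether its optimum falls towards ten. Then I'd try stain normalisation and patient-level correction, sample patients equally, and call a cluster an archetype only if it spans many patients and recurs in held-out ones.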